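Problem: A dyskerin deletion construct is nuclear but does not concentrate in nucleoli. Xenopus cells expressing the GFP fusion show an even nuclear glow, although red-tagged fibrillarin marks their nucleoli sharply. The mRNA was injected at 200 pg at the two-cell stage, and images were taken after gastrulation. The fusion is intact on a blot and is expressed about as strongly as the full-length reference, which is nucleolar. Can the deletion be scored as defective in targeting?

Yes, score it as defective. Missing dyskerin signal is misleading when the protein is expressed in full-grown oocytes. There it must join existing nucleoli, whose sites are probably occupied and slow to turn over, so even the normal protein fails to accumulate. These injections were made at the two-cell stage. The cells built their nucleoli with the fusion already present, and the full-length reference shows that tagged dyskerin can be incorporated. No change of system is needed.

Quantify in the usual way. Outline nucleoli using the fibrillarin channel, subtract background from the GFP channel, and divide nucleolar by nucleoplasmic intensity in unwashed nuclei. Compare the deletion with the reference across several embryos. A ratio near or below one indicates no enrichment.

Report that the deleted region is required for nucleolar accumulation under these conditions. Before calling it a targeting signal in its own right, check whether it overlaps a partner-binding site. If it does, mutate that site separately from any neighboring disordered stretch to learn which accounts for the loss.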